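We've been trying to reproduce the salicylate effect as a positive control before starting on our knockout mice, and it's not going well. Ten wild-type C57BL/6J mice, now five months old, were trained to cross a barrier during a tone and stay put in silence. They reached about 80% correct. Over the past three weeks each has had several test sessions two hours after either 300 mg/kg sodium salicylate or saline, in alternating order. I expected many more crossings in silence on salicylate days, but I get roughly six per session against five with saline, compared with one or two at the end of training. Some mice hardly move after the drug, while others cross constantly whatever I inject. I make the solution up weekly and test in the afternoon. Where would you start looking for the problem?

I'd start with the saline days. Going from one or two crossings to five means the baseline has slipped, which could hide a salicylate effect.

1. The discrimination has probably decayed with repeated testing. Plot silent crossings by session, and run one without any injection. If that is also poor, retrain to at least 80% on three consecutive days and requalify mice before each test. If it is good, habituate them to injections.

2. They may be losing the tone. C57BL/6J mice have high-frequency hearing loss by five months, and salicylate raises thresholds further. Check tone hits and ABRs, and use roughly 8 to 12 kHz, at least 30 dB above threshold. If hearing is poor, use two-month-olds or CBA/CaJ mice, bearing in mind your knockouts' background.

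3. The drug may be making some mice unwell. If tone responses and general movement both fall, try 200 to 250 mg/kg. Make it fresh daily, protect it from light, and allow at least 72 hours of washout.

Two hours after dosing and afternoon testing are both reasonable. For the next attempt, exclude constant crossers by a preset baseline rule, counterbalance one saline and one drug test, and compare each mouse with itself. If a stable baseline still shows no effect, try three or four consecutive daily doses with matched saline controls before committing the knockouts.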